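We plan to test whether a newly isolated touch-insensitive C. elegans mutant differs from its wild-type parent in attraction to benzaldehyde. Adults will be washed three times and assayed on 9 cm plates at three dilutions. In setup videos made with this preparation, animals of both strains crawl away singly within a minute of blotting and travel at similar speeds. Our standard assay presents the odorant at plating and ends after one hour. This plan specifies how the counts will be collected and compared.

A quick comparison could understate a mutant's attraction if washing left it clumped while wild type was already following the odor. That is the concern with mec-4, which takes about 15 minutes to separate. Such a strain calls for letting all worms disperse before odorant is applied, adding azide 5 minutes later, and scoring after more than 2 hours, because discarding worms at the origin cannot restore lost exposure.

Our videos show both strains leaving singly within a minute. They will meet the same gradient at the same age, so we will use the standard assay with no added wait.

1. Bring unseeded plates to 18–22°C and mark two opposite spots equally far from the center. Run both strains together on each assay day.
2. Wash the adults exactly as in the videos, since our decision rests on that preparation.
3. Put 1 µL of 1 M sodium azide on each mark to hold arriving animals.
4. Place the worms centrally, apply 1 µL of diluted benzaldehyde to one mark and 1 µL of solvent to the other, remove excess liquid, and close the lid.
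5. After one hour, count paralyzed worms in equal areas around the marks, and record the total on the plate.
6. Calculate (odor − control)/(odor + control) from the trapped animals. Report the fraction trapped as well, because an index built on few worms is unreliable.
7. Include solvent-only plates for each strain. Their indices should lie near zero.
8. Estimate the strain difference and its confidence interval at each dilution, treating plates as replicates and accounting for day. Allow for a difference in either direction.

The operator will glance at each plate after blotting to confirm that the worms still separate promptly. Touch insensitivity alone gives us no reason to change the schedule.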